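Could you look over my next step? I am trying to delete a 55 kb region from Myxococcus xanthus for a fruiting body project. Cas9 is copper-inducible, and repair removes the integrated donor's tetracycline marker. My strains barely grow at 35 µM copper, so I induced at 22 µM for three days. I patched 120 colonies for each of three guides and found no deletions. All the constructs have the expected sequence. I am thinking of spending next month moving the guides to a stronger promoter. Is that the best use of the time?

I would keep your constructs and first give them much more copper for much less time. Poor growth at 35 µM tells you what the cells can bear when Cas9 is made continuously. They can survive several times that dose for one generation and recover once it is removed. At 22 µM, Cas9 may well be limiting, in which case making more guide RNA would do little.

Here is what I would do with each strain.

1. Grow it for about 48 hours at 30 °C with selection and no added copper.
2. Wash the cells and transfer them to fresh medium without tetracycline, since successful repair makes them sensitive.
3. Add copper to 175 µM, five times your arresting level, for four hours. Try 125 and 250 µM as well. All are below the roughly 500 µM that the wild type tolerates. Run an uninduced control and your old treatment too.
4. Plate dilutions in soft agar with neither copper nor tetracycline. Incubate for five to seven days and count survivors.
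5. Patch with and without tetracycline. Check sensitive colonies using PCR primers outside the homology arms, then sequence the junction.
6. Keep the condition that gives the best confirmed frequency with enough colonies to work with.

Plan a bigger screen this time. Your empty sets of 120 only put each guide below about 2.5% under mild induction. Weak guides may reach only around 1% even after a pulse, and you need about 3/p colonies for a 95% chance at frequency p. Start with 300 per guide from the middle dose.

The support for this approach is slim, and the dose and timing may not be ideal for your locus, so let your controls decide. If nothing appears, look at repair and at new guides, because more Cas9 cannot fix a poor donor or rescue every spacer. You should know in two to three weeks, without any cloning.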